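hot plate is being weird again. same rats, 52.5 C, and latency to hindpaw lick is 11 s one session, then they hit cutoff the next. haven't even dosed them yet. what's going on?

I'd suspect the actual plate temperature first. Around 11 s is believable at 52.5 C, but a surface just a few degrees cooler can push rats to cutoff while the display looks fine. Let it stabilize for 20 to 30 minutes, then check the center and edges with a contact surface probe, since infrared thermometers misread bare metal. Aim for within about 0.5 C, and recheck between rats. Wiping cools the surface and urine changes heat transfer, so it needs to be dry and back at temperature each time.

Next likeliest is that they're responding, just without licking. Rats change tactics with repeated testing and may rear, stamp or try to escape instead. If you have videos, look at 10 to 15 s in the cutoff trials. Stamping or escape attempts at the usual time point to the endpoint, so score the first hindpaw lick, clear hindpaw shake or jump, and note which it was. Ignore forepaw licking, and make sure everyone scores the same way.

If they're freezing instead, think stress-induced analgesia. A new handler, cage change, noise or unfamiliar smell can do it. Give them 30 to 60 minutes in the room, keep the handler and time of day fixed, avoid cage change days, and let them explore the unheated plate on a couple of days beforehand.

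The quickest way to separate these is the pattern. If nearly all the rats went long together and wandered about comfortably, it's probably the plate. If latencies were long only at the start of the session, suspect warm-up. If the temperature checks out, what they do on the plate should separate learning from stress.

Hold off dosing until two baselines on separate days agree within roughly 20 to 30%. Check the paws of any that hit cutoff, rest them for a few days, and don't extend the cutoff. If it stays erratic, use one hot plate exposure per rat with parallel controls, or switch to Hargreaves, which handles repeated testing better.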